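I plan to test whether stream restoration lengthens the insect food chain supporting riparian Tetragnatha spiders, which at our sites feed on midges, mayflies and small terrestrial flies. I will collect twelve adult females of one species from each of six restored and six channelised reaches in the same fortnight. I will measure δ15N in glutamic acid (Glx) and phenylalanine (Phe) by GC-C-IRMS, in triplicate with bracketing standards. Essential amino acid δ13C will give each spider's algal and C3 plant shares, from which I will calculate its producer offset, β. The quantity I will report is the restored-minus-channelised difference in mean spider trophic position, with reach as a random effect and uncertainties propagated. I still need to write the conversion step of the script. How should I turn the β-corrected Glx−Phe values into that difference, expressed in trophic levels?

The usual conversion divides the β-corrected spacing by about 7.6‰ and adds one, which assumes every transfer enriches Glx over Phe equally. I doubt that for the spider itself. Its dietary nitrogen leaves as guanine, silk and, in these females, eggs, so its own discrimination could differ appreciably from an insect's. Should I be dividing by a spider value instead?

Writing out the steps settles it. The corrected spacing is one spider step plus however many steps lie beneath it. Trophic position is therefore two plus the spacing left after subtracting the spider step, with that remainder divided by the insect factor. Every sample contains exactly one final spider step, so it cancels when I subtract channelised from restored. Any extra length lies among the prey, as with more predatory midges, and belongs on the insect scale. A spider divisor would wrongly rescale the effect.

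Cancellation does require similar spider discrimination in both reach types. One species, one sex, one life stage and one fortnight remove the obvious reasons for a difference. Diet quality could still vary, but all these prey are protein-rich insects, so I expect little from that.

Further down, midges and mayflies rework larval protein and shed nitrogen on becoming adults, which could shift the spacing without any feeding. The shared part cancels too, leaving only what comes from changed prey proportions, and I have no basis for a correction there. Litter nitrogen passing through microbes before reaching a fly would widen the spacing, but that is a real trophic transfer. Hydrolysis converts glutamine to glutamic acid and drops its amide nitrogen, identically across samples. The biggest potential impostor is a switch between algal and terrestrial support, and my individual β values already address it.

So I am fairly confident that the ordinary conversion is right for this contrast, though less sure of the absolute positions. I will fit the corrected spacings with restoration as a fixed effect and reach as a random effect, then divide the restoration coefficient by 7.6‰. In the propagation I will allow that divisor a standard deviation of roughly 1‰, drawing it once per iteration for all spiders so that a shared uncertainty cannot average away.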